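Spot tests are meant to reveal which bacteria a phage can multiply in. I read today that some true hosts give only a cloudy patch and no plaques, because a plaque needs round after round of infection spreading through agar. Measuring whether phage numbers rise in broth sorts out these doubtful cases.

What I take from this is that a test can demand more than the event I care about, and then some real events score as nothing.

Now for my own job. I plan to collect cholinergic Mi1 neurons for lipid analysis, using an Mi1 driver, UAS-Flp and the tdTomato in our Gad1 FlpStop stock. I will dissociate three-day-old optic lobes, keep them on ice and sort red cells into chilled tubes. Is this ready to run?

My sort also demands two things, since the cassette must invert and then be expressed from within Gad1. Inversion corresponds to phage multiplication, and red fluorescence to the plaque. Gad1 serves GABAergic neurons, so Mi1 has no use for it. I would get empty tubes and probably blame the dissociation or the stock.

The plan is not ready. Gad1 and VGlut alleles label no Mi1 cells even with GAL4 and Flp, probably because the reporter is silenced along with its host, although failure to invert hasn't been excluded. ChAT and Rdl alleles label most of them.

Unlike the phage worker, I only need cells, so I can simply change markers. I'll sort on an independent UAS-GFP. Before anyone discards the Gad1 stock, I'll cross it to nSyb-GAL4 with UAS-Flp, where a sound allele labels many neurons in its own pattern. For any future cell type, I'll check host-gene expression before choosing an allele.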